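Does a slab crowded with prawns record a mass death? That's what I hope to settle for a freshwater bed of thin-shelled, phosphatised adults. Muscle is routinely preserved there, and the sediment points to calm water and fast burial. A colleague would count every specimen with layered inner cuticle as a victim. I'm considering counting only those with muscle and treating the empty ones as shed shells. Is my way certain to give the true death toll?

Keep specimens out of the death toll when layering is their only qualification. Thin-shelled prawn moults can retain even the fine inner laminae, so your colleague risks making a mass death out of a pile of shed shells. That is known from limited evidence in one freshwater species, and the criterion needs validating before use in another.

But no, your way isn't certain. It is workable in a bed like yours, yet its accuracy hasn't been established, and a corpse whose muscle decayed or never mineralised could pass for a moult.

Search for muscle in visible and 365 nm light. Cuticle also glows, so compare emission spectra of doubtful patches with known muscle and cuticle from the bed. Count specimens with body muscle as carcasses and cuticle-only ones as probable moults. Given your calm water and fast burial, a carapace missing from an otherwise articulated body adds support for moulting. Leave the rest unassigned.

Report all three totals, and argue for a mass death only if the muscle-bearing specimens can carry that claim by themselves.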